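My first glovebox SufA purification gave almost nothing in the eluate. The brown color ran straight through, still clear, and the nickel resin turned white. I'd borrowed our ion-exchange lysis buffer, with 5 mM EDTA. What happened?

The EDTA almost certainly stripped the nickel, leaving white resin that couldn't bind your tag. The clear brown flow-through suggests SufA is still soluble, with some cluster intact.

1. Use fresh resin, or recharge with 100 mM nickel sulfate and rinse thoroughly. Equilibrate anaerobically.
2. Lyse in degassed 50 mM Tris pH 8, 300 mM NaCl and 10 mM imidazole, without EDTA. Use EDTA-free protease inhibitors and, if needed, 0.5 mM TCEP.
3. Wash with 20 to 30 mM imidazole, elute with 250 mM and desalt promptly.

If the flow-through is still in the glovebox, desalt it to remove the EDTA and chelated nickel, then load it onto charged resin. Check the recovered protein's spectrum and iron content, since EDTA can also remove cluster iron and you may need to reconstitute.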